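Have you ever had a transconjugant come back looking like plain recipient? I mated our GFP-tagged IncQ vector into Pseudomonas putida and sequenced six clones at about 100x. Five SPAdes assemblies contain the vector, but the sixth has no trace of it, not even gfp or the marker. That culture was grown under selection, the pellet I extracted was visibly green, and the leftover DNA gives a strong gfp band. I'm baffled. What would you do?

My bet is that the vector is in your reads and SPAdes dropped it. A whole plasmid can vanish from both the contigs and the assembly graph, even when it assembles in sister clones. A multicopy IncQ plasmid can reach thousands of fold coverage when the chromosome is at 100x, and such unusual depth may cause it to be discarded during graph cleaning, though that cause is uncertain.

I'd map the sixth clone's trimmed reads to the vector and P. putida genome together using BWA-MEM or Bowtie2, with a good clone alongside, then compare breadth and depth with samtools coverage. Nearly complete coverage, at a depth relative to the chromosome like the good clone's, means the vector is there.

If the vector is deeply covered, subsample to 5 to 10% with seqtk, using the same seed for both read files, and reassemble. Aim for 50 to 100x on the vector and keep the original assembly for the chromosome. Also try plasmidSPAdes on the full read set, as it can recover plasmids that a standard run loses. Unicycler is another option, although full coverage and clean variant calls may be all you need.

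If vector reads are absent, suspect a sample swap, especially if plain recipient was on the run. Your clones share a chromosome, so a mix-up is easy to miss. Check the sample sheet and ask whether the provider filtered out vector sequences. If reads are present but sparse, rerun with any coverage cutoff turned off, bearing in mind that they could be contamination from the other clones.

Failing that, send the leftover DNA for resequencing, or a miniprep for whole plasmid Nanopore sequencing. With a green pellet and that PCR, I wouldn't repeat the mating.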